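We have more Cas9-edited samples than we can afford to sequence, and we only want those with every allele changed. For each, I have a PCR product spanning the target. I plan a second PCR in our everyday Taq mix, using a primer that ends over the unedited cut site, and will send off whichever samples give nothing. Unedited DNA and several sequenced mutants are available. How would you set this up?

A quick run could label true biallelic mutants as retaining wild type, because small indels can still amplify at 1.5 mM MgCl₂. First challenge your controls, including one-base mutants, with both an annealing gradient and a fine magnesium series from 0.75 to 1.5 mM. Higher temperature sometimes suffices in everyday mix over 16–30 cycles. Reports conflict, so verify that yourself. For magnesium, work just above where wild type vanishes, typically 0.8–1.0 mM. This can silence mutants even after 40–45 cycles yet reveal around 1% wild type. Confirm with replicates and diluted wild type, then screen.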